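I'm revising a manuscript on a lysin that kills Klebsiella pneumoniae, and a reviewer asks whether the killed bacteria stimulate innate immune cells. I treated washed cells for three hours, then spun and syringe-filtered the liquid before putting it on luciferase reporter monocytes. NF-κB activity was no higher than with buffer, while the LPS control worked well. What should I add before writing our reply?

Add an unfiltered arm, because your syringe filter could account for the whole negative result. Cationic lysins may tie bacterial stimulants into aggregates that cannot cross the membrane. Your LPS control shows only that the reporter works.

Make fresh lysate under conditions that leave no survivors. Hold some back whole, spin the remainder briefly, and put just part of that supernatant through a 0.22 µm filter. Plate 100 µL of all three with the lysin neutralized, and proceed only if nothing grows after at least overnight incubation at 37°C. If something does, raise the dose.

Resuspend the samples and test triplicate dilutions beside buffer, enzyme alone and LPS, with a viability readout. If the unfiltered supernatant is clearly active and within the linear range, (unfiltered fold − filtered fold) / (unfiltered fold − 1) gives the proportion you missed. Assess the spin in the same way, and answer the reviewer from the less handled fraction if either step loses signal. This effect is not established for lysins generally, so those comparisons will tell you whether it applies to yours.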